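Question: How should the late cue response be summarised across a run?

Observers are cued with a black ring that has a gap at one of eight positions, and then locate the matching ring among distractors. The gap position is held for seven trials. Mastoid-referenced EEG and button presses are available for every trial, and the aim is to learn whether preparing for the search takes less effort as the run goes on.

Score the late positive component in the conventional way. Its interpretation becomes troublesome when cues are object photographs, because a dwindling frontocentral negativity can occupy the same interval and make voltage climb. Here the cues are gapped rings, so that concern does not apply.

Confirm the usual centroparietal positivity in the overall average, take its mean amplitude over 475–700 ms for each repetition, and apply a Greenhouse–Geisser-corrected ANOVA. A decline, together with improving performance, supports the standard reading of reduced memory load or anticipated effort.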